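On stripes coated with 10 µg/mL of a guidance protein, one population of embryonic neurons moves away while another lies evenly scattered. The second seems indifferent, yet it gathers on stripes made with five times as much.

Similarly, directly labelled antibodies reveal tumour cells rich in cytokeratin but miss most of those with little, many of which show up with a brighter, two-layer stain. Each routine test is strong enough only for its most responsive target.

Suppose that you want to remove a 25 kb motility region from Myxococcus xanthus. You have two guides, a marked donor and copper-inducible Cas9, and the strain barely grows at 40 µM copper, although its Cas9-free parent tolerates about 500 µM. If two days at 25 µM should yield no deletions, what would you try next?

Both guides would have faced just one modest level of induction. Below its threshold, a working system is hard to tell from a broken one. Your guides may be like the scattered neurons or the dim tumour cells, probably because they have too little Cas9, and redesigning now could waste usable constructs.

Unlike a brighter stain, extra Cas9 harms the cells that you need to recover, so the increase must be brief. Growth limits describe continuous expression, and cells can survive several times that concentration for a generation. Although the evidence is thin and some guides stay negative, pulse before redesigning:

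1. Grow for about 48 hours at 30 °C with selection and no inducer.
2. Wash, then induce in fresh medium with 200 µM copper for four hours. Omit selection for any marker that repair removes.
3. Plate in inducer-free soft agar and allow five to seven days.
4. Screen about 300 colonies per guide, which gives a 95% chance of finding a 1% event.
5. Confirm candidates by PCR from outside the homology arms and by sequencing.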